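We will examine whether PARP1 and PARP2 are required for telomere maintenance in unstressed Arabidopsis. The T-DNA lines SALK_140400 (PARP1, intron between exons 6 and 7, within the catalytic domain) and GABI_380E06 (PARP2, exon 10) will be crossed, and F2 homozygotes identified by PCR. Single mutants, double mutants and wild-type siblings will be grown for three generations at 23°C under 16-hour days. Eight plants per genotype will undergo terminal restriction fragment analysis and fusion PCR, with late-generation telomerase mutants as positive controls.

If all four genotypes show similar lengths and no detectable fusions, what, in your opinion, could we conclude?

You could reasonably conclude that PARP1 and PARP2 are dispensable for bulk telomere length and end protection over three unstressed generations. The double mutant addresses redundancy between them, and the telomerase controls show that shortening and fusions were detectable.

Could residual expression hide a defect? That would chiefly require the intronic insertion to be spliced out efficiently. This occasionally happens, but T-DNAs span several kilobases and usually disrupt the transcript even within introns. Truncation here would break PARP1's catalytic domain, while the PARP2 insertion interrupts coding sequence directly. Retained function is therefore an unlikely explanation, and routine RT-PCR across the insertions would document this for the write-up.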